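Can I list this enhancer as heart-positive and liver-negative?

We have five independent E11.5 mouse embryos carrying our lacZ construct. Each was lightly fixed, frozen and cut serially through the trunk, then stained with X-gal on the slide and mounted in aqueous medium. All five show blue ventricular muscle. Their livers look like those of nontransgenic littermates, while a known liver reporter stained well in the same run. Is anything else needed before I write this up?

Yes, you can list it that way, and nothing more is needed. Liver negatives are doubtful when they come from intact embryos, where the organ's own colour and its place under the heart probably conceal the blue. They are also doubtful if stained tissue has passed through xylene, which can dissolve the product. You stained cut tissue and used an aqueous mount, so you have already looked directly at liver cells with the stain preserved. Report heart 5/5 and liver 0/5 at E11.5, and state that you scored cryosections.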